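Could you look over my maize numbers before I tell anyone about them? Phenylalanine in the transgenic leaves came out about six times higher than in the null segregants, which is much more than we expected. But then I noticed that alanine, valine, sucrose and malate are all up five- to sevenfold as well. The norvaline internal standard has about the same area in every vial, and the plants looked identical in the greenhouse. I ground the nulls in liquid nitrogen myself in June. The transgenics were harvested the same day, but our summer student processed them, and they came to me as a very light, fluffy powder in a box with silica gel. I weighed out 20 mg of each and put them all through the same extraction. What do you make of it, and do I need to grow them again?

The transgenic samples were almost certainly freeze-dried, so you've compared dry tissue with fresh. Maize leaves are roughly 80 to 85% water, which makes 20 mg of dry powder five to seven times as much material. That explains why everything rose together, and norvaline wouldn't reveal it.

You probably don't need to regrow. Confirm with the student, then freeze-dry the remaining null powder, weighing it before and after, and re-extract both sets together. About 3 to 4 mg dry matches your original fresh loading, or use 20 mg and dilute. Regrow only if the nulls are gone or either set thawed before drying.

Hold off on announcing anything. Relative to the other metabolites, phenylalanine looks essentially unchanged, although the matched comparison could reveal a modest increase.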